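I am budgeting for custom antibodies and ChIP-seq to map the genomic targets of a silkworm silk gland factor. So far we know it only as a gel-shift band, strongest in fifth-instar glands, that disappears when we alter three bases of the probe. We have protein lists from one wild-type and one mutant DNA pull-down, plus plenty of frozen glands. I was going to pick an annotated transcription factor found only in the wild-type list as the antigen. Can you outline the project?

An antigen picked that way could give you an excellent map of the wrong protein. Many nonspecific binders land in just one list by chance, while your factor may be in both because some sticks to mutant DNA. It may also lack a recognized DNA-binding domain. Settle its identity first, using two binding rounds in opposite orders.

1. Prefractionate fifth-instar extract, since excess nonspecific binders can block capture. Adjust the active pool to gel-shift salt and titrate poly(dI-dC). Try 15 µg/mL, or less for a cleaner pool.
2. Make two portions each of wild-type and mutant beads, all carrying equal amounts of DNA.
3. Mix half the pool with mutant beads and half with wild-type beads for about an hour in the cold. Keep both supernatants.
4. **Move the mutant-bead supernatant onto fresh wild-type beads and the wild-type-bead supernatant onto fresh mutant beads**, and incubate again. This matters most, because both samples have now shed sticky proteins and the control has little factor left to contribute.
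5. Assay a little of each first supernatant. If wild-type beads left much activity behind, use more beads or repeat round one in both halves. Abandon this design if mutant beads remove much of the activity or it cannot survive two incubations. Support for the method is narrow, so these checks matter.
6. Wash the second beads identically and elute with rising salt, going to 1 M KCl if necessary. Only the wild-type eluate should be active. Submit its peak fraction and the corresponding control.
7. Expect a long list even now. Order the wild-type-enriched proteins by spectral counts and distinct peptides, whatever their annotation.
8. Translate the top candidates in vitro and test them individually and mixed, since subunits may be inactive alone. Look for the native band's mobility and competition pattern.

Raise antibodies against the proteins that pass. Commit the sequencing money once those antibodies supershift the native complex and work in immunoprecipitation.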